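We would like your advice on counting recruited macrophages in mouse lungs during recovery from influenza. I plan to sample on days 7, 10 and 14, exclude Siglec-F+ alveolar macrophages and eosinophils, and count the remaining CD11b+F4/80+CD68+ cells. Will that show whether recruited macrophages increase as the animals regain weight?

Check that gate for Ly6G+ cells first. In vaccinia-infected mouse skin, they stain for F4/80 and CD68 on day 5 and accumulate later than monocytes, so neither those markers nor late timing guarantees a macrophage. Whether recovering lungs share this overlap needs testing.

Include Ly6G (1A8), Ly6C and a viability dye, and set F4/80 and CD68 thresholds using fluorescence-minus-one and isotype controls. At each harvest, measure the Ly6G+ fraction of your live macrophage gate. If it is negligible, keep your count. Otherwise, list those cells separately by phenotype and plot the Ly6G- count against weight recovery.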